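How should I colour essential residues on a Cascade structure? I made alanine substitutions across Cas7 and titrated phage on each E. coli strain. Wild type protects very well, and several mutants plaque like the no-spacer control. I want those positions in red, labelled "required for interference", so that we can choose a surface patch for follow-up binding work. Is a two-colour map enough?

Retest the red positions first, because some may only weaken interference. Successive infection cycles can apparently erase partial protection, even when wild type performs superbly.

Induce before preparing competent cells, then introduce empty, target and escape-mutant plasmids separately, in at least three batches. Calculate log10(empty/target efficiency) and subtract the no-spacer baseline. Give reproducible, target-specific reductions a third colour. Reserve red for confidence intervals that include zero and exclude about 0.5, a provisional margin. The evidence behind this approach is slim, so confirm that it detects a known weak mutant.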